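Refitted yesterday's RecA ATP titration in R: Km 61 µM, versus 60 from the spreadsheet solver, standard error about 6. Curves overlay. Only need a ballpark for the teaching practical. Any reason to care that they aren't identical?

No, there's no reason to care. The fits differ by 1 µM, which is only a sixth of the standard error, and the curves overlay. Solvers use different starting values and stopping rules, and slight differences in rounding or weighting can also move the estimate that much.

Call the Km about 60 µM in the handout, or 60 ± 6 µM if you want to show the standard error, and use whichever tool the students will find easier. If they're running the titration themselves, six to eight ATP concentrations from about 15 to 600 µM will show both the rise and the plateau.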